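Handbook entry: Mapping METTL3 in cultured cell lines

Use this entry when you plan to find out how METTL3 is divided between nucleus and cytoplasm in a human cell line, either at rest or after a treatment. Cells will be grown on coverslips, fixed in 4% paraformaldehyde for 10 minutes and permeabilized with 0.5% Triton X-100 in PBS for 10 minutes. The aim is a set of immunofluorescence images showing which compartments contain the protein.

The usual approach is to take any antibody that passes knockdown validation and read the distribution from its staining. However, knockdown shows only that the visible signal is specific. Abcam ab195352 passes that test and detects both nuclear and cytoplasmic METTL3 on western blots, yet in cultured cells prepared this way it stains nuclei and largely misses the cytoplasmic pool.

1. **Stain with Proteintech 15073-1-AP at 1:100.** This choice matters most. It also passes knockdown validation and stains nuclei comparably, but it shows cytoplasmic METTL3 as well. Changing the fixative, dilution or lot of ab195352 is not a proven remedy.
2. **In a new line, stain METTL3-depleted cells alongside controls.** Count cytoplasmic fluorescence as real only if it falls with knockdown, so that you do not score background.
3. **Blot nuclear and cytoplasmic fractions.** This confirms the distribution independently of staining, and either antibody is suitable. If the cytoplasm looks blank but a clean cytoplasmic fraction gives a clear METTL3 band, your stain is missing that pool.
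4. **Where possible, express Myc-tagged METTL3 and stain with anti-Myc.** The tag reveals cytoplasmic protein without relying on either METTL3 antibody.
5. **Add a cytoplasmic positive control if you need one.** Treat MDA-MB-231 cells with 5 mM aspirin plus 3 mM nicotinamide for 24 hours. This shifts wild-type METTL3 toward the cytoplasm. K177 mutants do not shift, so they cannot serve as the control.
6. **If ab195352 is all you have, measure distribution by fractionation and blotting.** It remains useful for staining nuclear METTL3, but a dark cytoplasm in its images is never evidence of absence.

Base your localization figure on 15073-1-AP images, and put the fraction blot beside them.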